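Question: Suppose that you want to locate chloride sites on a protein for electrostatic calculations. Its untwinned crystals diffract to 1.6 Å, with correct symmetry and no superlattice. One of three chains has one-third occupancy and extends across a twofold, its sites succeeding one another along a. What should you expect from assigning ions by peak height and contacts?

Model answer: Both criteria assume that things seen together exist together. In an average over incompatible arrangements, signals add and apparent neighbours may never meet. Here, atoms of the partial chain and its mate can sum to an ion-like peak, while real ions acquire false contacts. Expect some charges to be misplaced.

The remedy is to unfold the average into a working supercell with a′ = 3a. Give the two orientations and a vacancy one site each, check the symmetry, and use full occupancies. Reindex as (3h, k, l) and add free-R flags for all unmeasured reflections, retaining the old ones. REFMAC5 fills these gaps from the model and so separates the chains.

Keep the translated ordered chains identical. Difference peaks still recur every original cell, so assign each by chemistry. Then collapse the model, set the partial chain and its ions to 0.33, refine against the original data, and deposit that version.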